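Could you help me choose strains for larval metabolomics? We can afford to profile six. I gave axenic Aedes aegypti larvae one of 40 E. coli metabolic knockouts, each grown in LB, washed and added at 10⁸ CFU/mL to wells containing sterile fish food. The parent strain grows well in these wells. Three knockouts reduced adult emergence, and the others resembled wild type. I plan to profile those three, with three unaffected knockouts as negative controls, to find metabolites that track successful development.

Rescreen all 40 from about 10³ CFU/mL before choosing, because your negative controls could be defective too. A dose of 10⁸ can completely hide substantial defects, probably because larvae digest cells stocked with nutrients from LB. Starting low makes nearly all bacterial biomass form on the fish food.

Check that wild type supports reliable development at this dose, keep rations identical, and retain 10⁸ as a rescue comparison. Count CFU in water over time and in washed larvae to identify poor growers or colonizers. Profile mutants that impair emergence despite normal counts, and choose controls that remain normal at the low dose.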